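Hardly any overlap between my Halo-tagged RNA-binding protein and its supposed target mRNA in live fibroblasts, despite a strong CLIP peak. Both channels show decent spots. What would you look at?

I'd first ask whether you should expect much overlap. CLIP pools crosslinks from many cells, so a strong peak can reflect brief binding to a small fraction of transcripts. Your protein spots may mostly be on other RNAs or in granules.

1. Check how much protein you can see. Sparse Halo labelling and untagged endogenous protein both hide binding, so with 5% labelled, even full occupancy by one protein gives about 5% overlap. Use a knock-in if possible, and measure dwell times at RNA spots.
2. Rule out timing and alignment. Moving mRNAs shift between sequential frames, so acquire both channels simultaneously at 20 to 50 ms and register them with multicolour beads. Score co-movement over several frames against a randomised control, counting brief and repeat visits too.
3. Check the constructs. The tagged RNA must contain the CLIP site, well clear of the loops, and Halo may impair binding. Test by immunoprecipitation and qPCR, and move the tag if needed.
4. Check the biology. Binding may be nuclear, stress dependent or specific to the CLIP cell type.

The quickest discriminator is a positive control, such as Halo fused to a coat protein that binds your reporter. Give it a dozen or more loops, since even a tight binder like PP7 coat protein can leave a single loop within seconds in cells, making overlap intermittent. If that control fails, fix the imaging. If it works, compare your reporter with a binding-site mutant, where even a small reproducible difference is meaningful. Fall back on smFISH with saturating Halo labelling in fixed cells.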